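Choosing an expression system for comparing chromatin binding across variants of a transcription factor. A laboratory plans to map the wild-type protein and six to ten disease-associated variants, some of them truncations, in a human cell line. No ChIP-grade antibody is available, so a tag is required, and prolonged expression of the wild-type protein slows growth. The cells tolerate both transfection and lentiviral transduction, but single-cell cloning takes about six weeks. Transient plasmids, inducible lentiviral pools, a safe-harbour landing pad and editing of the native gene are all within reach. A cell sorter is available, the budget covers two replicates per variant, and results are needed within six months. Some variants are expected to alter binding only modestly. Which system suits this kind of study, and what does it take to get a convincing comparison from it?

Inducible lentiviral pools, made at single copy and sorted for matched expression, suit this study best. They avoid cloning, average out integration effects and keep the growth-slowing protein off until needed. The main risk is that differences in abundance masquerade as differences in binding, or hide them.

1. Put the same tag, such as 3xFLAG, on every construct. The N terminus is usually best with truncations, provided tagged wild type still regulates known targets. Include a 2A-linked fluorescent reporter upstream of the factor, so that stop codons don't remove it.

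2. Transduce to below about 20 to 30% positive cells, keeping thousands of founders. Make two independent pools per construct to serve as the replicates.

3. Induce briefly, sort on a common narrow gate and expand without dox. Then titrate dox to bring wild type towards native levels, inducing for about 12 to 24 hours.

4. Measure nuclear protein by quantitative blot and check localisation, because equal reporter signal does not mean equal protein, particularly for truncations. Titrate dox separately for each variant to match wild type, allowing for very different doses, and confirm the match in the cells used for ChIP. Spike-ins don't correct for abundance, and dividing signal by protein level is unreliable because binding can be saturable or cooperative.

5. Pilot ChIP-seq with wild type, then process each full replicate together with spike-in chromatin, inputs and an untagged control. Include a DNA-binding-dead mutant if possible.

6. Spend any spare libraries on wild type at lower and higher doses. A variant is convincing when it falls outside what dosage alone produces.

7. Compare read counts over a common peak set, with batch in the model. Two replicates will miss modest changes at many individual sites, so test groups of sites and confirm key results by ChIP-qPCR on fresh inductions.

Allow two months for pools, one for the pilot and two for mapping and analysis, leaving one spare. If the cells express the native factor, it may recruit defective variants through dimerisation, so consider depleting it.

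An inducible landing pad gives more uniform expression and would be preferable if a validated line already existed, but building one uses up the slack. Native editing is best for confirming one or two variants, while transient transfection varies too much for modest effects.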